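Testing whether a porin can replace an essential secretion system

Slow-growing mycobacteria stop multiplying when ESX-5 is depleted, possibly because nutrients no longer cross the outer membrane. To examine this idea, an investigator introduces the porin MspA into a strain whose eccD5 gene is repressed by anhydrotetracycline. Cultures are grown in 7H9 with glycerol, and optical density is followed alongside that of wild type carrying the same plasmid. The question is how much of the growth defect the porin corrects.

The detail that matters is the 7H9, which supplies about 4 µM copper and 3.5 µM zinc. Either metal alone can inhibit a conditional ESX-5 strain expressing MspA, so full rescue can look late and partial. Omitting copper, the familiar hazard, leaves the zinc problem in place. Sensitivity can appear even without repression, while wild type with the porin grows normally and gives no warning.

Test rescue with neither metal added. Per litre, combine 2.5 g Na₂HPO₄, 1 g KH₂PO₄, 0.5 g monosodium glutamate, 0.5 g ammonium sulfate, 50 mg MgSO₄·7H₂O, 1 mg pyridoxine hydrochloride, 0.5 mg biotin and 0.5 mg CaCl₂, with 0.5% glycerol and 0.01% tyloxapol. Leave out iron, albumin enrichment and Tween as well. Even wild type will grow more slowly and to a lower density, so compare strains only within a medium. If growth is too poor, first restore 40 mg/L ferric ammonium citrate, since standard iron is tolerated.

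Prepare porin and empty-vector versions of both backgrounds, with and without repression. Match antibiotics, because kanamycin can chelate copper. Pre-deplete repressed cultures for three days with 100 ng/mL anhydrotetracycline, wash all cultures, inoculate at OD600 0.01 and replenish the drug weekly. In parallel, return each metal separately at its 7H9 concentration. Suspect metals wherever the unrepressed porin strain trails its empty-vector counterpart.

Rescue is established when the repressed porin strain matches unrepressed controls, the repressed empty-vector strain stays inhibited, and nothing grows without glycerol. Confirm EccD5 depletion by immunoblot and check retention of the lipid PDIM, whose loss increases permeability. Growth after a long lag may reflect adaptation or suppressors.

The evidence rests on one Mycobacterium tuberculosis strain growing on glycerol, with no established toxicity threshold. Use the add-backs to check BCG. The effect may not apply to M. marinum, where MspA permits deletion of core ESX-5 genes.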